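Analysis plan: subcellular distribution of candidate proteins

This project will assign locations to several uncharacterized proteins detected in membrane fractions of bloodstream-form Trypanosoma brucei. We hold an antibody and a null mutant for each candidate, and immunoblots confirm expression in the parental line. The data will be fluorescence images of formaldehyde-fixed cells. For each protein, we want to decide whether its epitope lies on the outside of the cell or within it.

Most people would first fix at 37°C to preserve localization, then add Triton if nothing stained. That can miss proteins beneath the variant surface glycoprotein (VSG) coat. Warm fixation apparently cross-links the coat into a barrier that detergent leaves intact, while VSG and tubulin controls still stain.

We will therefore chill and wash cells before fixing them. Cultures will receive five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose), then be pelleted at 4°C, washed and resuspended in that cold buffer. An equal volume of ice-cold 6% paraformaldehyde will be added for 10 minutes at 0°C.

Because the supporting evidence is narrow, each candidate will be fixed at both temperatures and stained with and without 0.1% Triton, using constant imaging settings. We will provisionally score epitopes as exposed if they always stain, internal if they require detergent, and external but coat-shielded if they require only cold fixation. ISG-70 will be the shielded control. Null mutants will establish specificity, and surface assignments will require non-penetrating labelling.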